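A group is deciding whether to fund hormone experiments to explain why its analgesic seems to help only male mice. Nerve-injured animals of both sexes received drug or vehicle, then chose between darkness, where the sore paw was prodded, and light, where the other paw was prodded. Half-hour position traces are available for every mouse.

Verify that each sex's vehicle group moves lightward before funding this work.

Write percent time in light as L(t) = B + A(t)(1 − d), where B is starting preference, A is learned avoidance, initially near zero, and d is fractional relief. Session totals confound B with A. Subtracting the first five minutes from the last five cancels B, so the vehicle-minus-drug shift is approximately A(end) × d.

If females learn nothing, that product is zero whatever the relief. Unless their vehicle shift is convincingly positive, judged by its confidence interval and individual traces, keep them unpooled and call their drug response inconclusive.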